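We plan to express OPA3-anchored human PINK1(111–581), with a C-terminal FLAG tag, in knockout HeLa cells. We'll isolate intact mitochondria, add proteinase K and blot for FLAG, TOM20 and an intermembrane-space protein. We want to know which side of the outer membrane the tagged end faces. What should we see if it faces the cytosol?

Your experiment shows where something sits, and such evidence misleads when it stands in for a more demanding function. Pig airway cells long expanded in ambient oxygen, for instance, carry normal markers yet fail to differentiate. Likewise, anchored PINK1 can be abundant without detectable ubiquitin or Parkin phosphorylation, even with its Ile111 helix intact, probably because it bypasses the TOM import complex. Laboratories disagree, so a claim of activity would need a phosphorylation blot.

But you are asking about orientation, and an exposed tag is digested whether or not the kinase works. Go ahead as planned. Expect FLAG and TOM20 to disappear while the intermembrane-space protein remains protected.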